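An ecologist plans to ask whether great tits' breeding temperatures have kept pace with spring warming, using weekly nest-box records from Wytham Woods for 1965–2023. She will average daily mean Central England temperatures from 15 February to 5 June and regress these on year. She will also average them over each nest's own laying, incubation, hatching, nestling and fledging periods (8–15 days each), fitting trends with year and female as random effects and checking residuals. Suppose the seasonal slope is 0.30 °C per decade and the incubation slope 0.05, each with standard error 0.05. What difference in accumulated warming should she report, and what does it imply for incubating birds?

The two averages come from the same temperature series, so any general drift in that record, or constant offset from Wytham, largely cancels in the comparison. The averaging deserves more thought, because the fixed window lasts about 111 days and the nest windows only 8–15. Shortening a window makes its mean noisier, but does not systematically flatten its trend. A fortnight held at fixed dates would still warm. To explain your gap without birds moving their dates, the incubation weeks would have to have warmed at only a sixth of the seasonal rate for nearly six decades. That is unlikely, and you can check it by holding a short window at the 1960s incubation dates.

Weekly visits also blur the inferred dates by a few days. However, spring temperatures climb by roughly 0.1 °C per day, so dating errors would need to drift by about two weeks over the record to create the gap. Ordinary imprecision will not do that.

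Over 5.8 decades, report about 1.74 °C of seasonal warming against 0.29 °C during incubation, a difference of about 1.45 °C. Treating the slopes as independent gives a standard error of 0.41 °C and a rough 95% interval of 0.65–2.25 °C, probably conservative because they share weather. The incubation change is indistinguishable from zero, although its interval, about −0.3 to 0.9 °C, allows modest warming. Incubating birds have therefore experienced nearly stable ambient temperatures while spring warmed, consistent with earlier breeding offsetting most of the rise.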